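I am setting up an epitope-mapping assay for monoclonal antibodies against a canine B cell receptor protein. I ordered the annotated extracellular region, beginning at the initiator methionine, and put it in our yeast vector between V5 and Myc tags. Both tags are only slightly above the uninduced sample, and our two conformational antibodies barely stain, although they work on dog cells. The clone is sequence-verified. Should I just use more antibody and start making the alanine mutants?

Hold off on the mutants, because you cannot map a loss of binding from a baseline near background. More antibody will not help if little folded protein reaches the surface.

I would suspect the ends of your insert. The annotation tells you what lies outside the membrane, which can include a short hydrophobic stretch beyond the fold. Such a stretch can sharply reduce both tags and almost eliminate conformational binding. So can the native signal peptide, which you have kept. Aggregation and retention of the whole fusion is the likely explanation, but it is untested and the evidence comes from one protein.

1. Examine a predicted structure and flag hydrophobic residues outside the domain. Look for a nearby exon junction at which to cut. Keep structural cysteines and anything your antibodies need.
2. Compare four constructs: the original, one without the signal peptide, one without the suspect stretch, and one without either. Your vector already provides a leader.
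3. Induce each on three separate occasions. Stain for both tags and with both antibodies, setting voltages on a separate protein that displays well.
4. Divide every geometric mean by that of the fully trimmed construct. Reductions in both tags mean poorer display, while a steeper antibody reduction suggests worse folding too. Loss of just the C-terminal tag points to truncation.
5. Heat displaying cells for ten minutes at temperatures from about 45 to 75 °C, then cool and stain them. Binding should fall if it depends on folding.
6. Map on the construct with the best binding and display.

If the tags recover but binding remains poor, mutagenize the trimmed gene at about three nucleotide changes per copy and sort for binding relative to display. Validate hits with an antibody left out of sorting, a heat denaturation curve, and size-exclusion chromatography of soluble protein. Remember that stabilizing substitutions could alter the epitopes you are mapping.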